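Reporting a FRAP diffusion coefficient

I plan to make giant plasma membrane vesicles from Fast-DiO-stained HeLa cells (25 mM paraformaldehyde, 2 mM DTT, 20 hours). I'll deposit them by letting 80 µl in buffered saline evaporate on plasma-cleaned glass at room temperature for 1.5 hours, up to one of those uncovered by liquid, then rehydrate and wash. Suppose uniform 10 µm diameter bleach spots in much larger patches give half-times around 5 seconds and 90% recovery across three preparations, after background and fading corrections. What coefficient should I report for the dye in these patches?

For a uniform circular bleach in a much larger flat membrane, the usual relation is D = 0.224 r²/t½, where r is the radius. Your spot has a radius of 5 µm, so a half-time of 5 seconds gives 0.224 × 25/5, or about 1.1 µm²/s. The half-time should be measured halfway to the recovered plateau, and the 90% recovery enters separately as the mobile fraction.

The step I would question most is the time without liquid, since drying an unprotected membrane can leave holes and disconnected islands. To undermine the calculation, that damage would have to trap much of the dye or cut the spot off from its surroundings. Recovery of 90% across three preparations shows that the labelled lipid is largely connected over this distance. Smaller defects, formaldehyde crosslinking and contact with glass may all slow the dye, but they are properties of the patches you are measuring. They matter if you extrapolate to living cells.

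The other concern is diffusion during the bleach, which would widen the spot and make the nominal radius underestimate D. This becomes serious when bleaching takes an appreciable fraction of the recovery time. With a 5 second half-time, a bleach of a few tenths of a second has little effect, and the uniform spots you describe suggest that you are in that regime. Your first post-bleach frame will confirm the radius.

I would report D ≈ 1.1 µm²/s, with a mobile fraction of about 90%, for Fast-DiO in dried and rehydrated, glass-supported HeLa membrane patches. That is a reasonable value for a lipid probe in a supported membrane. Give the equation, spot radius and measurement temperature, along with the spread among the three preparations.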